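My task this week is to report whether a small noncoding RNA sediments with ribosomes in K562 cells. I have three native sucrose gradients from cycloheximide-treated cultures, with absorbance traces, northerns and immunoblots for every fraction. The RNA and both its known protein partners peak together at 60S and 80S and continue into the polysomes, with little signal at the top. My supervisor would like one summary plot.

Strong formaldehyde fixation and sonication would matter if the complex fell apart during handling, leaving the RNA in light fractions away from its partners. Here they travel together with ribosomes in untreated lysate, so the complex survives and I can use the native gradients as they are. I'll assign the peaks from the rRNAs, express each fraction as a share of total target signal, and sum the shares at 40S and heavier for each replicate. Then I'll plot the RNA and partner profiles with their spread and describe the result as comigration.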